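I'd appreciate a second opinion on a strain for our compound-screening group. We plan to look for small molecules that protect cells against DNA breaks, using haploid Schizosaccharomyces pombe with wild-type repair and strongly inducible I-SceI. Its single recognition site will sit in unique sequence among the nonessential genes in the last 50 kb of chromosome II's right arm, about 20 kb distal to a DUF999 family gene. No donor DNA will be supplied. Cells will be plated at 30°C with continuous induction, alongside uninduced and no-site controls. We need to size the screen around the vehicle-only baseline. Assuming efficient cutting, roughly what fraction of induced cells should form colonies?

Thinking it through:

My starting expectation for a continuously cut site in a haploid without a donor is survival around 1% or less. Precise rejoining restores the site, the sister chromatid is cut too, and only rare mutagenic repair escapes. But that assumes the cell must keep both sides of the break and has no homology available.

Here the distal fragment is under 50 kb and carries nothing essential, so losing it is tolerable provided the chromosome gains a new end. Direct telomere addition in unique sequence should be inefficient, and by itself would not raise survival much.

The proximal side looks more promising. Resection at a few kilobases per hour would reach the DUF999 gene, 20 kb inward, in roughly five to ten hours. That family has closely related members in other subtelomeric regions of chromosomes I and II, so the genome supplies its own donors. Once exposed, the repeat could invade a paralogue and copy out to the telomere by break-induced replication. This would cap the chromosome and delete the I-SceI site, making continued induction irrelevant.

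Can that happen before the cell dies? Checkpoint arrest can last many hours, and essential genes lie farther inward, beyond the dispensable subtelomeric region. Copying tens of kilobases should take little time compared with resection. Sequence divergence and the long unmatched tail will reduce efficiency, but there are several potential donors and time for repeated attempts. I therefore expect repair to win in a large share of cells.

For planning, I would assume that roughly half or more of induced cells form colonies, many with a rearranged chromosome end. I am moderately confident of survival in the tens of percent, and less so of the exact figure. That leaves perhaps twofold room for protection at best, so I would measure the baseline in a small plating before sizing the screen, and move the site to an internal, repeat-free region among essential genes if it is confirmed.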